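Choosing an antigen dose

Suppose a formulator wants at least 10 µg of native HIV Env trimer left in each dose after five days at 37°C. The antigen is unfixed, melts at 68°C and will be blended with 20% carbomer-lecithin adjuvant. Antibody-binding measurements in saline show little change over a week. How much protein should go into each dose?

Binding data arise from epitopes that survive in the particular mixture tested, and adjuvant can outweigh thermostability. Carbomer-lecithin can erase apex and CD4-binding-site signals together within three days, whereas saponin complexes leave about half after a week. A modest allowance on top of the saline figure therefore fails.

Measure both signals in the actual blend at 0, 2, 6, 12, 24, 48, 72 and 120 hours. The required load is 10 µg divided by the day-five fraction of starting apex binding. If binding is undetectable, no dose can be calculated. Change adjuvant or cross-link, then remeasure.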